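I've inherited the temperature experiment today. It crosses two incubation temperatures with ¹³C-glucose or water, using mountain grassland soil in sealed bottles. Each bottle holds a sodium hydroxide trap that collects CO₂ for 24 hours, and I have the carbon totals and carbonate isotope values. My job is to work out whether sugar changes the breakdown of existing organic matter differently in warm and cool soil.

My traps only see respiration. Microbes could burn less soil carbon while dismantling more organic matter for nitrogen, reversing my conclusion.

I'll rerun each combination with companion bottles given a trace of ¹⁵NH₄Cl, extracting at 0, 4 and 24 hours. Ammonium-N (M) and its ¹⁵N excess (E) give gross mineralisation across interval t: [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

At each temperature, I'll subtract controls from both fluxes. Less native CO₂ alongside more mineralisation means decoupling, which cannot establish slower breakdown. This behaviour hasn't been widely tested, so the companions will show whether it applies here.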